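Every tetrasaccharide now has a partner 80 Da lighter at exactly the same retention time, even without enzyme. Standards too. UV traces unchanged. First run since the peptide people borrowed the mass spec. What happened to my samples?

Your samples are almost certainly fine. A loss of 80 Da is SO3, and an identical retention time means it is coming off in the mass spectrometer, after the column. A tetrasaccharide desulfated in the vial would elute differently and change the UV trace. The instrument has probably been left on peptide settings, which are too harsh for sulfated sugars.

Reload your old tune file as well as your LC method, and compare the values with those stored in your last good data file, in case the tune was overwritten. Check these in order:

1. The cone, fragmentor or declustering voltage is the likeliest culprit. Lower it, and switch off any in-source CID.
2. The transfer optics may be too energetic. Reduce the tube lens, funnel or S-lens setting, and any collision energy applied during survey scans.
3. The source or transfer capillary may be too hot. Come down in steps of about 25 °C, stopping before desolvation suffers.

For a quick confirmation, infuse a standard in your usual mobile phase and lower the source voltage in steps of 5 to 10 V. The lighter partner should shrink relative to the intact ion. Use your most highly sulfated standard, since it is the most fragile, and remember that the gap is 40 in m/z for doubly charged ions.

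If the old settings don't cure it, flush out residual formic acid or TFA and make fresh mobile phase. Acid favours protonated sulfates, which shed SO3 much more readily.

Once the standard looks normal, reinject the affected samples, because the fragments can masquerade as less sulfated species and distort MS quantitation. Your UV data remain usable. Save the restored tune under your own name, and check that standard whenever the instrument comes back.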